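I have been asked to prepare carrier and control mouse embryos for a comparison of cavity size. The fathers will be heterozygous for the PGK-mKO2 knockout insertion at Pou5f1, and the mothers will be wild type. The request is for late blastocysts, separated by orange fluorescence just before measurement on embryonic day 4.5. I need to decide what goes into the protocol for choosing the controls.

My concern with a dark control would be a carrier that has yet to light up. That matters in young mouse embryos from this line, because the paternal reporter is weak until the 8-cell stage. But I will be handling late blastocysts, well past that period. Whatever produces the early dimness, it is over before I look, so there is no reason to add a pilot or PCR. I will sort as usual, take the orange embryos as carriers and use their dark littermates as controls.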